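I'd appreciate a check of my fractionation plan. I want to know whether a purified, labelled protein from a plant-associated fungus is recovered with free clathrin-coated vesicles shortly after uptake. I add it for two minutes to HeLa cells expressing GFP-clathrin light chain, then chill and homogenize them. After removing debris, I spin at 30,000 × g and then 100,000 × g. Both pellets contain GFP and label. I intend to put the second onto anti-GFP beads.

Your cells are human, and their endocytic vesicles lose clathrin within seconds of budding. In infected leaves, the 30,000 × g pellet deserves priority, probably because plant vesicles keep their coats as far as the early endosome and the bait captures larger cargo-bearing compartments. That slow uncoating is absent from HeLa cells. The free coated vesicles you want are small, so go ahead with the 100,000 × g pellet.

Work quickly in cold, detergent-free MES buffer at about pH 6.5 to help preserve coats. Keep the clearing spin short to limit vesicle losses, then pellet the supernatant at 100,000 × g for about an hour. Resuspend gently, capture on anti-GFP beads, and measure label and clathrin in the eluate. Signal in the first pellet is unsurprising, since it contains endosomes and plasma membrane fragments with coated pits.

Include transferrin as a positive cargo, cells lacking GFP to measure bead background, and cells held on ice to control for surface binding. Use protease protection if you want to claim that the protein is enclosed.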